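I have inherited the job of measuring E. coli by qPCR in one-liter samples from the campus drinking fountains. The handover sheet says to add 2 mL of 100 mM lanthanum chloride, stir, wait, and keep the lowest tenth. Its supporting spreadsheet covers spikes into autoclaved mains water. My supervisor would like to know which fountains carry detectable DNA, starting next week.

That spreadsheet tells me little about water straight from a fountain. Without autoclaving, lanthanum may concentrate nothing, and I could mistake missed cells for clean water. Moving the pH around between 7 and 9 would not rescue it. Bicarbonate helps, probably by supplying alkalinity, although that explanation is unconfirmed.

I will therefore put 1.68 g of sodium bicarbonate into each liter first, giving 20 mM, and only then add the lanthanum. After 20 minutes of stirring and 60 of settling, I will draw off nine tenths, save some, and mix the rest well.

First I need replicate trials in fresh fountain water, spiked at 10⁶ CFU per liter, with 0, 10 and 20 mM bicarbonate. For each phase I will multiply DNA concentration by volume, then calculate the floc's share of the sum. I want over 60%, since a tenth would be there without any capture.

That figure will apply to E. coli alone. I should also try low spikes, where capture is uncertain, before trusting a negative fountain.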